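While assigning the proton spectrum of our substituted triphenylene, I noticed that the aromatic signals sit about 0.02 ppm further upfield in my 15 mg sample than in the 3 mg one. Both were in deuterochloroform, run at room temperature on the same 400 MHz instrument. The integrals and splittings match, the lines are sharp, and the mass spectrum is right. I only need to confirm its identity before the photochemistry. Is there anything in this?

There is nothing to worry about. Triphenylenes stack weakly in solution, so at higher concentration their protons spend more time in the shielding region of a neighbouring molecule and move upfield. A change of 0.02 ppm over a fivefold concentration range is quite ordinary, and the lines stay sharp because the molecules exchange rapidly.

If every peak moved equally, including the residual chloroform, it is just a referencing offset. Either way, the matching integrals, splittings and mass spectrum support the identity. Report the shifts from the dilute sample with its concentration, and go ahead with the photochemistry. If you follow the reaction by NMR, keep the concentrations similar so that this drift isn't mistaken for a change.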